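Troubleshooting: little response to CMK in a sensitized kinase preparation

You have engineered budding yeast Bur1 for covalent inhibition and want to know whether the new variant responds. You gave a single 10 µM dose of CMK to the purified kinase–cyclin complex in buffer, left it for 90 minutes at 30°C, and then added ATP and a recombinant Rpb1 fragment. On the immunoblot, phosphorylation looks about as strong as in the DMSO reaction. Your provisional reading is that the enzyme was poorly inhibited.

That reading is reasonable, and ordinary enzyme troubleshooting applies.

A late measurement after one dose can mislead in growing liquid cultures. There, phosphorylation starts to return within about one cell cycle, probably because cells make new kinase as free CMK is lost. Cells are therefore best tested as dilute spots on agar with about 10 µM CMK, where growth can stay blocked for days. Liquid work calls for sampling at about 15 minutes or redosing every 20–30 minutes.

Your reaction contains purified protein. Nothing in the tube can replace covalently inactivated kinase, so the 90-minute wait cannot have hidden an earlier response. Proceed as usual.

1. Confirm that the construct carries both the enlarged gatekeeper pocket and the reactive cysteine.
2. Run a reaction without enzyme to check that the antibody does not recognize unphosphorylated substrate. Include a catalytically dead preparation, if available, to reveal contaminating kinases.
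3. Choose an enzyme amount, reaction time and exposure that give a linear signal, since saturation can conceal inhibition.
4. Prepare fresh CMK, and minimize thiols such as DTT during preincubation because they can consume it.
5. Preincubate sensitized and wild-type enzymes with a range of CMK concentrations, keeping DMSO and timing constant. Then add ATP and substrate.
6. Subtract background and divide each signal by that enzyme's DMSO signal. A dose-dependent fall specific to the variant shows sensitization. If activity stays high and the controls work, reconsider the design.

When you move to cells, bear in mind that laboratories report mixed results on the difference between plates and liquid, and check both with your strain.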